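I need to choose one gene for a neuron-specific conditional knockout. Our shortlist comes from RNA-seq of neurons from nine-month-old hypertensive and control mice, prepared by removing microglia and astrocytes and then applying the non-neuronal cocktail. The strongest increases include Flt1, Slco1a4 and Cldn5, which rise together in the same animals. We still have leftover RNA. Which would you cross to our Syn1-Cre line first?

All three candidates are characteristic of brain endothelium, and their rising together suggests that some samples contain more vessel cells. The cocktail is capable of 90% purity, but whatever it fails to label is collected with the neurons. You could spend a year deleting a gene from cells that barely express it.

Hold the cross, and assay your leftover RNA for Pecam1, Olig2 and Rgs5 relative to Map2. If Pecam1 tracks your candidates, prepare fresh cells, giving each brain 10 µL of CD31 MicroBeads during the anti-biotin bead incubation. Should Olig2 also be prominent, try an anti-O4 depletion first.

These remedies are only lightly documented, and purity is inconsistent across labs. Leave half of a pilot suspension without CD31 beads and confirm that Ct(Cldn5) − Ct(Map2) is higher in the depleted half.

Measure recovery too, as it may be just tens of thousands of cells. With under roughly 100 ng of RNA, resequence both groups using identical low-input libraries. Choose a gene whose change survives cleanup and localizes to neurons in tissue sections.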